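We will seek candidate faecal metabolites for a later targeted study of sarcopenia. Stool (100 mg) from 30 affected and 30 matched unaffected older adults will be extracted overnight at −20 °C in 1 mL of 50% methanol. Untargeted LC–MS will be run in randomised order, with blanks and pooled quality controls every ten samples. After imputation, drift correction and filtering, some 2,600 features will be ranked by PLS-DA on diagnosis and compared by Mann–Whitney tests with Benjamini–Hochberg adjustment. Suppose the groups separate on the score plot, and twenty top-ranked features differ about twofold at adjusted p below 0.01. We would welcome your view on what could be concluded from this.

With 2,600 features and 60 samples, PLS-DA can separate even randomly assigned labels, so the score plot carries little weight by itself. The question is whether the candidate list depends on that separation, and here it does not. The Mann–Whitney tests assess each feature without using the model, and the Benjamini–Hochberg adjustment across all features accounts for the size of the search. If the labels were meaningless, one would usually expect no features at all to reach an adjusted p below 0.01, let alone twenty. Randomised run order, blanks and pooled quality controls also make analytical drift an unlikely explanation.

The twofold differences may shrink somewhat on replication because these features were selected as the strongest, and several features may be adducts or isotopes of one compound.

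You could conclude that these twenty features are associated with sarcopenia in this cohort, without implying cause or diagnostic accuracy. They are well-supported candidates to identify against authentic standards and measure in the planned targeted study.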